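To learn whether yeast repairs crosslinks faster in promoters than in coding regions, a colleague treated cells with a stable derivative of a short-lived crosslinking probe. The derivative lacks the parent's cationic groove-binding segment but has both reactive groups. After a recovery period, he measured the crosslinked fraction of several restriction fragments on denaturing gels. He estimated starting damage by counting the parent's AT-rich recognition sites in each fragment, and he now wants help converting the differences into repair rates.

Measure starting damage directly, and establish the derivative's site preference before calculating any rates. The missing segment may have attracted the parent to AT-rich DNA and barred it from GC sites, so the derivative could have the opposite preference. AT-rich promoters that were hardly crosslinked would then appear rapidly repaired.

Expose matched, single-site duplexes to each compound in the same buffer. Include single and double GC changes at central, reacting and flanking positions, and stay below saturation on each compound's best duplex. Compute crosslinked/(crosslinked + uncrosslinked) intensity and rank the sites within each compound. Identify the reacting bases through heat depurination, piperidine treatment and fragment analysis, even where no crosslink appears. Verify the intact product's added mass, which leaves isomers unresolved.

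Keep the parent's site map only if ranks and reacting bases correspond, including at sites the parent avoids. Reversal has little direct documentation, so it remains a possibility to test. Either way, repeat the treatment with a sample taken before recovery, and calculate each fragment's repaired share as 1 − (fraction after recovery/fraction before recovery).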